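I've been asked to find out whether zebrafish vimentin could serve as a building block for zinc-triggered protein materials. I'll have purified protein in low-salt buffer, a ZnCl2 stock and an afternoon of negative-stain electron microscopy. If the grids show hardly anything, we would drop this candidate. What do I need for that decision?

Grids alone won't do. Hamster vimentin in low salt gives sparse grids with zinc despite associating and forming thick fibres on glass. For zebrafish, I'll assume neither fibres nor failure.

I'll mix 5 µL each of 10 µM protein and 5 mM ZnCl2 on a slide, cover it and inspect it unwashed by differential interference contrast after 15 minutes. A protein-free twin will expose precipitate or debris. I'll also test pelleting after an hour in 500 µM zinc (100,000 g, 30 minutes, 4 °C). If I get protein-dependent fibres and zinc-dependent pelleting, we keep the candidate.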